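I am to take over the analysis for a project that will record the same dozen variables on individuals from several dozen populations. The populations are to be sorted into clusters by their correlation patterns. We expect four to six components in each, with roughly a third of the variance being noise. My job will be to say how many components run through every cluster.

I should fit every population in one model, using common and cluster-specific simultaneous component analysis. Keeping the component total and cluster count constant, I'll let progressively more components differ between clusters and track explained variance.

If I fitted clusters separately, an exactly shared component would fall below .95 Tucker congruence about half the time after rotation to maximal congruence, and nearly always after varimax.

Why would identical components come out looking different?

The choice of rotation accounts for part of it. The remainder is unsettled: each fit may absorb its own noise, or rotating everything together may mix shared components with specific ones.

My priority is independent knowledge of the total. On simulated data resembling ours, having it yields the correct shared count almost nine times in ten, while relying on a scree test brings that to around half. Without it, I'll also try the second-best total and compare interpretability. Since lookalike components can be counted as common, I won't claim identity. I'll take the model beyond which freeing more components gains little.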